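A control that produces some of the effect under study makes the treatment look weaker.

To test whether a protein bursts red blood cells, one usually subtracts a buffer-only well. Yet cells burst in plain buffer too, and added protein can protect them, probably by coating surfaces. Subtracting the buffer's larger background hides real activity.

To measure how well engineered bacteria catch non-infectious virus particles, one might subtract particles lacking the targeted protein. These blanks can be especially sticky, probably through sugars on their surface, so capture is understated. Both controls omit the active ingredient and still generate signal.

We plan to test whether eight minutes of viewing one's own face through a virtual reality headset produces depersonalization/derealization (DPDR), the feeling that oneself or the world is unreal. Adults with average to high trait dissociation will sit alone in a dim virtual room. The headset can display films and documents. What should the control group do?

We need a filler that will count as zero. Any activity of its own will be subtracted from the result, and the obvious choice, nature footage, retains the passive watching.

| Part | Blood cells | Bacteria | Headset |
|---|---|---|---|
| Tempting zero | Buffer | Blank particles | Nature film |
| Its contribution | Bursting | Sticking | Possible detachment |
| Understated effect | Lysis | Capture | Induced DPDR |

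Watching a neutral nature video alone in dim light raises DPDR in average and high dissociators. Headsets may well do likewise, though that needs checking. Unlike stickiness, this background has no known blocker, so change the activity.

Have controls read a neutral factual article in the same headset and virtual room for eight minutes. Reading appears to disturb DPDR less, but still raises absorption, or immersion in an experience. Score the two separately before and after, and check that readers' DPDR stays level.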